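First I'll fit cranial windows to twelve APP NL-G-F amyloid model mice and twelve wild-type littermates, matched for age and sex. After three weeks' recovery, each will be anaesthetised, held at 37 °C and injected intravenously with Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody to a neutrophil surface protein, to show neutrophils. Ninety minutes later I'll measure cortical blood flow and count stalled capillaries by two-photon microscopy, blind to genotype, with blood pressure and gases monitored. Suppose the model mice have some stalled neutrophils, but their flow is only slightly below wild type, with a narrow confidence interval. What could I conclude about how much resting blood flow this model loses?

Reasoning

A narrow interval would tell you that flow was measured precisely, so the question is whether it was still the animals' usual flow. Window surgery can inflame cortex, but three weeks' recovery and identical treatment of littermates make that a modest concern. Anaesthesia alters vascular tone, and although your monitoring guards against pressure and gas differences, the result will apply to anaesthetised mice. The dextran mostly stays in plasma and, at tracer doses, should do little to either group.

The antibody, however, binds the very cells that may be obstructing flow. In a 25 g mouse, 0.1 mg/kg is 2.5 µg, which at 150 kDa is about ten trillion molecules. Allowing a few million circulating neutrophils and, generously, a million binding sites each, there is still enough to coat them all. Spread through roughly a millilitre of plasma, it starts above 10 nM, a concentration at which a good antibody binds substantially. Calling it a labelling dose therefore doesn't make it inert.

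At higher doses, anti-Ly6G interferes with neutrophil adhesion and can deplete the cells. If your dose does even part of this over ninety minutes, plugged capillaries could reopen before you look, although labs have had mixed results on whether the antibody raises flow in amyloid mice. Wild types would have few plugs to lose, so the model mice would gain more flow, and the gap would shrink despite identical injections. Seeing some stalled neutrophils wouldn't exclude this, because you wouldn't know how many there had been beforehand. I can't tell how large the effect would be at this dose, but it is a credible risk that pushes towards exactly your supposed result.

You could conclude only that the deficit is small in anaesthetised mice after anti-Ly6G, while the untreated loss might be considerably larger. To estimate that loss, measure flow and stalls with dextran alone first, since stalls show up as motionless cell shadows. Then inject the antibody and revisit the same vessels to identify neutrophils, using the measurements taken before the antibody for your genotype comparison.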